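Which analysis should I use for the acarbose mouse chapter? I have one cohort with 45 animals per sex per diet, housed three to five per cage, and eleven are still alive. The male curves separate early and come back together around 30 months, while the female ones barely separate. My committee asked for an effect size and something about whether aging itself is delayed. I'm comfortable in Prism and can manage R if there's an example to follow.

Use restricted mean survival time (RMST), separately by sex. It gives an effect size in days gained and stays valid when curves converge, which makes a single hazard ratio misleading.

1. Plot Kaplan-Meier curves in Prism, censoring the eleven survivors at their current ages. Report medians and any planned log-rank tests.
2. Choose a cutoff that all groups' follow-up supports, based on the design rather than the biggest gap, and show a second as a sensitivity check.
3. With died and acarbose coded 0/1, and 900 days as an example, run `library(survRM2); with(subset(d, sex=="M"), rmst2(days, died, acarbose, tau=900))`, then repeat for females.
4. Get confidence intervals by bootstrapping whole cages within each group, since cagemates aren't independent. Use the same bootstrap to compare the male and female effects directly.
5. Assess late survival with the Wang-Allison test, comparing proportions alive at each sex's pooled 90th percentile age, once 90% have died.

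Gompertz fits in flexsurv can be a supplement, with baseline and slope reported together, but 45 per group gives very imprecise slopes. The two also trade off, so fewer early deaths in treated males can mimic faster aging, and even a significant slope change may not recur in another cohort. If the RMST intervals support it, I'd tell the committee that acarbose reduced earlier mortality in males, and that one cohort can't settle whether aging slowed. That stronger claim would need independent replication and late-life gains plus frailty or pathology data. Check whether early male control deaths cluster in cages with fighting, as that could produce this shape.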